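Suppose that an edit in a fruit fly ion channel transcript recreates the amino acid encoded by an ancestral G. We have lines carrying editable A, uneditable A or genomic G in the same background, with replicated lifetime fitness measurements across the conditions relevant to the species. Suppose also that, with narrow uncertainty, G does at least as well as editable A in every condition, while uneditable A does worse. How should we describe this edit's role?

Begin with what each allele produces. Uneditable A yields only the newer amino acid. Genomic G yields only the ancestral one. Editable A yields a mixture, set by the editing level. Call their fitnesses in a given condition WA, WG and WE.

If editing compensates for an inferior A, removing it should hurt, while supplying the edited residue directly should cost nothing. Compensation therefore predicts WE > WA and WG ≥ WE. If being editable has value of its own, the editable allele should beat both fixed alternatives, either within a condition or over the range of conditions the flies encounter.

Trouble arises when WG is unknown and ancestry is used in its place. An ancestral G reveals that the base was tolerated in the past, which leaves its present ranking open. With only comparative data, one would retain such sites and ask whether they collectively become G as often as compensation requires. Cephalopod substitution comparisons vary between labs, so that route calls for checking species sampling and ancestral editing calls.

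Here, though, WG has been measured, and the ordinary comparison of alleles is enough.

First, calculate WE − WA in each condition, with an interval from the replicates. Under our supposition it is positive, so editing rescues a cost of carrying A.

Second, calculate WG − WE in the same way. It is zero or positive, so the mixture offers no advantage over the ancestral residue alone.

Third, look across conditions for a reversal that could favour adjustable editing. G matches or exceeds editable A throughout the relevant range, so there is none.

Both predictions of compensation are met directly. A substitution test pooled over many sites would add nothing, since it cannot classify an individual position. Describe this edit as restorative in its history and compensatory in its function.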